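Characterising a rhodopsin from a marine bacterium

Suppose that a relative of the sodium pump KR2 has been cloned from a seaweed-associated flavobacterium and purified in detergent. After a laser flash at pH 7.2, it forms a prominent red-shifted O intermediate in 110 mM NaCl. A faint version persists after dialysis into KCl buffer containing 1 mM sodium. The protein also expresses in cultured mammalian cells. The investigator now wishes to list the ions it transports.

First prepare a potassium-free reference with the same residual sodium, using the bulky, non-transported cation N-methyl-D-glucamine (NMG). KCl cannot serve as a blank, because potassium may itself be a substrate. In KR2, roughly 100 mM potassium supports weak pumping and a small O signal that 1 mM sodium scarcely produces at neutral pH. Without the reference, this activity is credited to the wrong ion.

Record spectra in 110 mM sodium, in 1 mM sodium with 109 mM NMG, and in 1 mM sodium with 109 mM potassium. Hold pH and ionic strength constant. Whatever the potassium sample shows beyond the NMG sample is attributed to potassium, subject to a potassium titration at unchanged sodium.

Next, establish that charge moves. Under whole-cell voltage clamp, supply each cation intracellularly, where an outward pump collects it. Trafficking signals on both termini help when currents are too small. Describe the decay after illumination by two exponentials with amplitudes A₁ and A₂, and calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Until the pump saturates, adding substrate should enlarge the stationary current and reduce τ.

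Protons require their own test. At low sodium, vary internal pH from 6 to 9, with an established proton pump as the positive control. KR2's stationary current is insensitive to this change. A loss of current in acidic external solution without slower kinetics may simply be inactivation.

Finally, compare spectra and flash-evoked currents at identical sodium and pH. Weight each decay component by its charge, Aτ, because a small, slow component can carry much of the total. O can appear or vanish without altered transport, possibly because its sodium-free form absorbs like the dark state. Its absence therefore does not demonstrate proton pumping.

This reasoning rests on one pump, and the literature is mixed, so verify it for each homologue. General salt effects, residual sodium at alkaline pH and very high-affinity proton transport all remain possible.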